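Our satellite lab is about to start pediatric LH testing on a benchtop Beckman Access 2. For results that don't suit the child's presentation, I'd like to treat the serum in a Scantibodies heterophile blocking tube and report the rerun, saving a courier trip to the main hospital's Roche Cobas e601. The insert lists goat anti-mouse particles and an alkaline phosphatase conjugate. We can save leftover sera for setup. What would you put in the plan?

Keep the courier. On the related DxI 800, those tubes produce falsely high LH in a sizeable minority of children with doubtful results. About a quarter of such sera read at least twice as high, and a few ten to forty times as high, yet they barely change on the Cobas e601. Your Access 2 may well share the problem, and a local rerun alone couldn't distinguish a false rise from a correction.

1. With anti-mouse components in your insert, make the Cobas your first resort for a questionable result, ahead of any mouse-derived blocker.

2. Establish the normal offset between the two LH methods, so you don't mistake it for interference.

3. Gather 12 to 15 low-LH leftovers, including some from children whose results seem entirely sensible. Hold one portion of each in a blocking tube and another in a plain tube for an hour, then measure both on the Access 2. You need this many because a lone control could easily be one of the unaffected sera.

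4. Repeat any pair showing a doubling. If even one serum repeatably doubles only with blocker, stop treating blocked Access values as corrected and rely on the second platform.

5. Whenever you block a patient's serum, measure treated and untreated aliquots at both sites. Examine each child's set separately, as overall agreement can hide very large individual errors.

6. Never issue a blocked value that has risen well above the Cobas readings. If a high value drops to match them, the blocker has probably done its job.

7. If the untreated results continue to disagree, ask Beckman to investigate, including with blockers directed at alkaline phosphatase label interference.

Start the service with the send-out in place, and even if all your leftovers pass, hold any result that goes up after blocking until the main hospital confirms it.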